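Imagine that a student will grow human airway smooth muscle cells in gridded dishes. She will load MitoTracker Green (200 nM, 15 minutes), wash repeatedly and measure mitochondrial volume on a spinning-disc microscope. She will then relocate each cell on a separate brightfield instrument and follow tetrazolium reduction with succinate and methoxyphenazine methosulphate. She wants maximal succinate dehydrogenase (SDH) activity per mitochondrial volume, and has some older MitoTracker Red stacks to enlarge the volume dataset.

**1. Will her rates represent the cells' normal maximum?**

No, they will be too low. This MitoTracker Green loading depresses SDH activity in these cells, even with repeated washes and the artificial electron carrier in her mixture. Moving to a second microscope does not help, as she is still assaying the cells she stained.

**2. How can she obtain both values from one cell?**

She should label with matrix-targeted GFP, which has no detectable effect on their activity. She adds CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, rinses with PBS and removes serum for 48 hours. Roughly 60% of cells will fluoresce, so she records the grid positions of evenly labelled ones.

**3. Which volumes belong in her calculation?**

Only the GFP volumes belong. GFP gives higher volume densities than MitoTracker Red, so pooling the older stacks would introduce a difference due to labelling. She should divide each relocated cell's SDH rate by its own GFP-derived ratio of mitochondrial volume to cell volume.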